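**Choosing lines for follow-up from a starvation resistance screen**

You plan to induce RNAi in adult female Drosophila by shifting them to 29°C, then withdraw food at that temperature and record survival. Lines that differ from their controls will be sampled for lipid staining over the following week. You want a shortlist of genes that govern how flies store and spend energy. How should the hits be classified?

**Likely trouble.** Sorting hits into large and small reserves by survival alone overlooks the medium. Females at 29°C die earlier on the customary phosphate-buffered saline (PBS) medium than on mineral agar, where they last up to ten days or so. This is known for one genetic background and may extend to yours, so PBS could also cut your staining series short.

**Setup.** Prepare mineral agar from 2% agar plus the ions, trace metals and acetic acid buffer in the published holidic diet, omitting all its other ingredients. Keep 15 mated females per vial at 65% humidity, change vials on alternate days and score deaths twice daily.

**Pilot.** Divide one batch of controls between mineral agar and PBS, with a few vials each and 2% agar in both. Screen every line on mineral agar if it lengthens life, and otherwise retain PBS.

**Classification.** Sample hits while fed and on days 3, 5 and 7, adding a collection by day 2 for sensitive lines. On either medium, assay triglyceride and glycogen in fed and dying flies, and build the shortlist from those values alongside survival.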